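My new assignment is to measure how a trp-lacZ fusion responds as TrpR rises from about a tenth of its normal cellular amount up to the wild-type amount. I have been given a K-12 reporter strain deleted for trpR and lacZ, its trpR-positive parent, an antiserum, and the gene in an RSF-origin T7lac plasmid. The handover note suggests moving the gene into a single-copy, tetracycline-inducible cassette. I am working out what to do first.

Could I skip the cloning? That would be worth testing if I only needed a modest excess of TrpR. High-copy T7lac plasmids can respond to a few micromolar IPTG in cells without T7 polymerase, so automatic subcloning sometimes wastes a week.

My entire range, though, lies at or below the native amount. Such a plasmid may exceed that before I add any inducer, and IPTG would only push it higher. The handover note is right, and I will build the tightly regulated single-copy construct.

I'll place trpR under TetR control, verify the sequence and integrate the cassette. Next I'll run an anhydrotetracycline series with tryptophan held constant, sampling every culture at the same density. Blots normalized to total protein, alongside dilutions of the parent's lysate, will tell me which doses cover the target range. I'll measure β-galactosidase at those doses with an empty-cassette control for each. If basal expression is still too high, I'll weaken the ribosome-binding site. Today's job is primer design.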